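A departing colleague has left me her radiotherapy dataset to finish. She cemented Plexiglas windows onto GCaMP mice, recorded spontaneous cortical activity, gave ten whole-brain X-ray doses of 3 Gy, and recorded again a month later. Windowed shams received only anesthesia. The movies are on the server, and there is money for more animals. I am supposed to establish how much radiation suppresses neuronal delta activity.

A cemented Plexiglas window can lose optical quality during an X-ray course, and added background or blur lowers ΔF/F just as quieter neurons would. Her windows were in the beam. Her baselines and shams all involve unexposed windows, so no subtraction will separate the two causes.

I can inspect raw brightness, reflectance, and vessel edges, then examine hemoglobin-corrected spectra. Loss across all frequencies would point toward optics, and selective loss at 0.5–4 Hz above the noise floor would point toward neurons. These are only clues. The artifact is sparsely documented and of unknown size, so I cannot dismiss a decline either.

An answer needs electrophysiology or new animals, and I will request the animals. I will randomize age-matched mice, complete radiation or sham anesthesia with no implants present, and add windows a week or two later if scalps and weights allow. After healing and a week of habituation, I will image both groups together at one, two, and three months after treatment. The unirradiated group will be my reference, since there will be no baseline.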